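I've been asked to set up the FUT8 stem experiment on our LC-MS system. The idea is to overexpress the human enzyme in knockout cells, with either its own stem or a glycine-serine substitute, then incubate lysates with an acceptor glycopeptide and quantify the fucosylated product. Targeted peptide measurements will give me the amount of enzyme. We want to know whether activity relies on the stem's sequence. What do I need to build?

The standard design would trade 79 stem residues for 79 flexible ones, and its flaw is that this linker brings its own penalty. It leaves FUT8 with about half its activity per amount of enzyme, while 44 flexible residues leave activity intact. Going down to a bare connector nearly wipes it out. The mass spectrometer would faithfully record either loss, and I'd wrongly blame the missing sequence.

So I need the 44-residue construct next to the 79-residue one, plus wild type and empty vector, each in three independent transfections. I'll quantify the enzyme with catalytic-domain peptides, which all the versions share, and digest whole lysate so that clipped protein gets counted too.

It's tempting to skip the incubation and just profile the cells' glycans on the same instrument. But the long linker's shortfall is small at that level, so I'll keep the lysate reaction.

My answer will come from whichever replacement works best. If it matches wild type across transfections, I'll record that activity in these conditions doesn't rely on the stem's sequence.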